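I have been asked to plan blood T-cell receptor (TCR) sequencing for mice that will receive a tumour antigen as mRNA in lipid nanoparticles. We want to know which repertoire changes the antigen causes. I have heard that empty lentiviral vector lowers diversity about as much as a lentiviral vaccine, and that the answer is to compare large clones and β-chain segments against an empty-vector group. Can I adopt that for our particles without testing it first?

I can adopt the control now, but I need to check how the readouts behave. The roughly tenfold drop, with or without antigen, is known for non-integrating, VSV-G-pseudotyped lentiviral vector injected into the muscle of female C57BL/6 mice. I should assume our particles can lower diversity too, in which case a comparison with baseline would give the antigen undeserved credit.

The check is small. I need a few mice each on vaccine, antigen-free particles and buffer, with the two particle preparations matched for production, dose, route and schedule. I will bleed at baseline and around day twelve, use equal RNA input and downsample to equal depth. From the clonotype frequencies p, I get D = exp(−Σ p ln p), and then log10(D_after/D_before) for each mouse.

A fall confined to the vaccine group would support an antigen effect. A fall with buffer would send me to our handling and library preparation. A fall with both kinds of particle would not mean the vaccine had failed, but it would call for the finer comparisons.

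For those, I would sum the frequencies of clonotypes above 1% in each mouse and weigh the group difference against the scatter between animals. The lentiviral vaccine gives roughly four times the control's share after priming, a figure I cannot promise for mRNA. I would then go through β-chain V and J segments individually, looking for biases that recur only with vaccine, without relying on overall clustering or α-chain segments. With a known epitope, sequencing cells sorted with peptide–MHC multimers could link biases to it, though I would expect only some to reappear.

I will run the three-group pilot first and budget for antigen-free particles in the main experiment. The antigen gets credit only for changes beyond that group.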